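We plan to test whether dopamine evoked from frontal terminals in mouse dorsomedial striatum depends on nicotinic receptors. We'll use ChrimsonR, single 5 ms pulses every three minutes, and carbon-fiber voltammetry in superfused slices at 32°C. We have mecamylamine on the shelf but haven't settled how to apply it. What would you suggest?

Firing many axons at once raises a question for any blocker experiment: could a small surviving fraction of the target carry the whole response? If so, a necessary component would look optional. That may be why systemic mecamylamine can miss the nicotinic part of this response in awake mice, despite reducing sensory-evoked dopamine, and why those experiments call for an optofluid cannula.

For that to happen, though, the block must be incomplete, as it may be when peripheral effects cap the dose. A slice has no such cap, and you set the concentration around the receptors yourself.

Use ordinary bath application. Obtain a stable baseline, wash in a standard blocking concentration such as 10 µM, let the effect level off, and compare with time-matched vehicle slices.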